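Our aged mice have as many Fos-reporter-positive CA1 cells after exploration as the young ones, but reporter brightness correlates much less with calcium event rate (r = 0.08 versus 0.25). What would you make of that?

My best bet is that Fos induction tracks activity less faithfully in aged CA1, which can happen without changing the number of positive cells. Both correlations are weak, though, so first test the age difference with mice as the replicates. Then check three alternatives:

- Lipofuscin can masquerade as reporter. Look for puncta with broad emission, ideally in aged reporter-negative tissue, and mask them.
- Noisier or less variable event rates weaken correlations. Compare split-half reliability and rate distributions, matching running time and signal quality.
- Leftover or saturated reporter obscures new induction. Use each cell's unsaturated change from its home cage baseline.

If the gap survives, plot induction against event rate for each mouse. Flatter slopes in aged animals, confirmed with Fos immunostaining 60 to 90 minutes after exploration, would support weaker coupling.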